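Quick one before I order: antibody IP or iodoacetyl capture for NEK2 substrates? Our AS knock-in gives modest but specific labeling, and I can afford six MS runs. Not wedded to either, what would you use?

I'd use iodoacetyl capture. It identifies the labeled sites themselves, which makes a short list convincing even with few runs. Antibody IP mostly gives protein identities, and with modest labeling, real substrates can be hard to distinguish from sticky proteins and binding partners.

Spend the six runs on three biological replicates each of knock-in and parental cells, all given the analog. Start with about 5 mg of protein per sample if you can, and synchronize in S/G2, when NEK2 is abundant and active. Avoid nocodazole arrest, because NEK2A is degraded in early mitosis.

Order iodoacetyl agarose, such as SulfoLink, and Oxone. Digest without iodoacetamide or PNBM, since both block the thiophosphate, and reduce with TCEP because DTT competes for the beads. Bind overnight in the dark, wash thoroughly, elute with fresh 1 mg/mL Oxone for about ten minutes, and desalt promptly. The released peptides carry ordinary phosphate, so have the facility search for that, along with methionine oxidation. Before committing any runs, blot a PNBM-treated aliquot of each labeling reaction, and spike a little thiophosphorylated control protein into the remainder so you can tell poor recovery from weak labeling.

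The main cost is losing cysteine-containing peptides, which stay on the beads. Antibody IP is the better choice if you mainly want to test a few candidates by western blot, and it's a useful fallback for substrates that capture misses. Run one knock-in and parental pair first, so you still have four runs left if you need more input or a change of method. If you recover the spike but few sites and no known substrates, endogenous kinase may be limiting. Try expressing a little extra NEK2-AS in the knock-in, confirm stronger labeling by blot before using more runs, and validate hits at endogenous levels.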